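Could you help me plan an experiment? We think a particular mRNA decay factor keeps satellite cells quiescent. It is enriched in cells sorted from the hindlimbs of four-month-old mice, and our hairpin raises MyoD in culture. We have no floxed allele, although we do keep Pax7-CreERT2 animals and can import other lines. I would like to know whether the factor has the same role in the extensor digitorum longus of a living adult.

I would deliver the hairpin with RCAS through the circulation. You may hear that this vector needs an injury to get cells dividing, but repeated doses can label enough without one. Injury triggers activation signaling within about half an hour and would obscure your factor's role.

Cross your line to Rosa26-LSL-tva and give the adult offspring carrying both alleles tamoxifen. Following a three-day wait, administer concentrated RCASBP(A) by tail vein once daily for three days. Use mCherry-marked targeting and scrambled stocks in separate groups.

Confirm in a few mice that fibers are unlabeled at 72 hours. Fix the remaining muscles three weeks after the last dose, and stain for laminin with Pax7 or MyoD.

Labeled single cells in controls should be above 95% Pax7+ and below 5% MyoD+. If you are right, knockdown should increase their MyoD+ fraction and the number of labeled fibers per labeled single cell. That conclusion applies only to transduced cells.

Experience elsewhere is mixed, so begin by measuring labeling in a pilot. Include TVA-negative mice for background and EdU during dosing to detect bias toward dividing cells.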